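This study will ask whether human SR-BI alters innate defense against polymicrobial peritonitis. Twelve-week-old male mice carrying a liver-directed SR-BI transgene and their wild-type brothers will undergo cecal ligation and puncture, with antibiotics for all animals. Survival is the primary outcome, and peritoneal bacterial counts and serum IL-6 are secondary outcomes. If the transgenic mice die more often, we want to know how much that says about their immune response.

We will treat the transgenic mice as potentially adrenal-insufficient. In males, liver-directed SR-BI overexpression nearly empties adrenal lipid stores at rest, although the adrenals barely express the transgene. Corticosterone rises in early sepsis but falls roughly 40% short of wild-type levels. A two-group survival comparison would mix this deficit with any immune effect.

1. We will measure serum corticosterone 24 hours into sepsis in males of both genotypes receiving no steroids, sampling at the same time of day. A clearly lower transgenic level will flag a possible adrenal confound. Neither a rise from baseline nor plasma HDL cholesterol will replace this comparison.

2. We will assign each genotype to steroid and vehicle arms, giving four groups.

3. Immediately after surgery, steroid arms will receive 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate, subcutaneously in 20 mL/kg saline with 3% dimethyl sulfoxide. Half doses will follow daily for four days. Vehicle arms will receive the carrier on the same schedule. The combination markedly improves overexpresser survival, though we should still expect to lose about half.

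4. We will first try this design in a small pilot, because the regimen's effect on wild-type mice is not established.

5. The primary analysis will compare each steroid arm with the vehicle arm of its own genotype. This matters most, since treated groups can converge simply because controls do worse. Hydrocortisone at 3 mg/kg, for example, rescues adrenal-specific SR-BI knockouts but lowers their control littermates' sepsis survival.

6. We will describe any benefit as steroid-responsive mortality. Steroids also suppress inflammation, so rescue does not prove a purely adrenal cause.

We will report all four curves alongside corticosterone, and declare rescue only if treated transgenics outlive transgenics given vehicle.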